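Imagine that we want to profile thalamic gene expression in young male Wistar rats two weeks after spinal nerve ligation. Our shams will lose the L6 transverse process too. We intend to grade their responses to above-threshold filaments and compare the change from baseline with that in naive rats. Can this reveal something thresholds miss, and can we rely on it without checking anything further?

Yes, it can reveal more. At least some such shams have operated-side hyperalgesia that neither threshold nor weight bearing detects. But laboratories get different results, so the verdict must come from your animals, and an apparent match needs checking.

Score coded videos with the scars hidden, and keep decreases as negative numbers. Confirm that ligated rats score high. Then see whether the entire sham-minus-naive confidence interval lies below a margin chosen from naive retest variability. Only then say "recovered on this measure." Since we cannot know beforehand, we will collect thalamus from all three groups.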